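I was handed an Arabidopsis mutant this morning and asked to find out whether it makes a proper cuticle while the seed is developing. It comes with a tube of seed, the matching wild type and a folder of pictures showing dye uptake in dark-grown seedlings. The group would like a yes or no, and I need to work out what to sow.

My first impulse is to repeat the plates, but that would only tell me about the barrier after germination. An embryo could keep dye out and still become a leaky seedling, perhaps because fast growth strains a weak cuticle. Too few genotypes have been examined to say how often that happens, so I have to look at this mutant's embryos.

That means growing plants and dating their flowers. Timing worries me most. A normal cuticle looks complete at heart stage, yet only starts tightening around mid torpedo. If I harvest early, everything will be blue, or a slow mutant will look defective. I'll stain wild type at several ages, settle on embryos that fill the seed without having dried, and check that the mutant gets there too.

I'll dissect lots, reject any I nick, and carry the others in baskets through one minute of 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five tap-water washes. Then I'll record how many stain and how extensively, with undyed embryos for reference. If only the seedlings leak, I'll report a probable later failure.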